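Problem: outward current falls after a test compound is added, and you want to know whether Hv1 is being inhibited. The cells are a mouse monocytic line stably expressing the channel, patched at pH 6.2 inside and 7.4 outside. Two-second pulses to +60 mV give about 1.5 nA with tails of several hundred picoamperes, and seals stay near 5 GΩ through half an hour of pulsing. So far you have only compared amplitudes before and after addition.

The usual approach is to apply long voltage steps and verify proton selectivity from tail reversal, and its flaw appears when cells are fragile and currents are tiny. In monocytic suppressor cells freshly sorted from tumors, which often give under 100 pA, leak drags apparent reversal toward zero and valid recordings get rejected. Those cells call for leak-corrected ramps, with identity resting on pH responses and a reference blocker.

Your cells give tails of hundreds of picoamperes and withstand prolonged pulsing. A 5 GΩ seal passes only about 14 pA at −70 mV, so that problem is absent. Continue with steps and tails.

1. Keep both solutions strongly buffered, with impermeant ions. Hold at −80 mV and compensate series resistance.
2. Record a family of two-second steps, allowing enough recovery between pulses for the amplitude to repeat. Subtract linear leak estimated below threshold.
3. Activate the channels with a moderate prepulse, then repolarize to voltages on either side of the expected reversal. Find where the time-dependent tail changes sign.
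4. Compare this voltage with E = −59 mV × (pH outside − pH inside), about −70 mV here. Repeat at a second bath pH. If reversal is too positive, shorten the prepulse, because large currents deplete internal protons.
5. Return to pH 7.4 and obtain a stable baseline with a repeated test step. Add the compound, wait for a plateau, and calculate I(drug)/I(baseline). Compare it with vehicle applied for the same time.
6. Repeat the reversal measurement and step family in the compound. A positive shift in reversal suggests that internal pH has risen, which can mimic block. Slower activation or a displaced activation curve points to altered gating.
7. Wash out the compound, then apply 200 µM ClGBI as a final reference.

If current falls more than in vehicle while reversal stays put, the result supports inhibition of the channel.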